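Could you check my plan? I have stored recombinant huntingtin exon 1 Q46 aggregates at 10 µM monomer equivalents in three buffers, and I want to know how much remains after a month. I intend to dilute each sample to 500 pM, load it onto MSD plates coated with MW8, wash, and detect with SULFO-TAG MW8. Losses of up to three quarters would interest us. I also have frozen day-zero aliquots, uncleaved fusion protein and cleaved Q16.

Go ahead at 500 pM. Heavy dilution is a problem when these aggregates are read by MW8/MW8 TR-FRET, which needs more than roughly 40 nM to distinguish them from blank. Your plates use washed electrochemiluminescence, where the same pair reaches about 20 pM. A sample that has lost three quarters of its aggregate will still contain 125 pM, around six times that limit.

1. Resuspend each sample thoroughly and dilute it 20,000-fold, using two hundredfold steps and one twofold step in buffer containing albumin and Tween-20.
2. Prepare a twofold standard curve from day-zero material, running from 1 nM to about 8 pM, and include buffer blanks. Sensitivity varies with reagents and aggregates, so confirm that 125 pM clearly exceeds the blank mean plus three standard deviations.
3. Run the uncleaved protein and Q16 at 500 pM. They should stay near blank, since unaggregated controls generally begin to register at about 1–20 nM.
4. Read replicate wells against the curve, and report each buffer's result as a percentage of day zero.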